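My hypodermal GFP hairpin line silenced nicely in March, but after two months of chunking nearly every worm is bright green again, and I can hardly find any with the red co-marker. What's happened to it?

Your line has almost certainly lost its extrachromosomal array. The hairpin and red marker travel together and reach only some of the progeny each generation. Chunking transfers worms without selection, so non-carriers, which often grow faster, take over. Losing both the red signal and the knockdown fits this much better than the hairpin having stopped working.

Search your plates under the fluorescence dissecting scope, including the oldest ones, and single five to ten red hermaphrodites onto fresh plates. Chunk starved plates onto food first, as they may still hold carriers. Then compare red and non-red offspring at the stage you scored in March. If the red ones have dim hypodermal GFP, you have the line back, and you can keep whichever plate transmits best.

If you find no carriers, or the red animals stay green because the array has changed or been silenced, thaw an early stock. Failing that, reinject and keep two or three independent lines.

From now on, pick five to ten red L4s at each transfer, and freeze the recovered line promptly from plates rich in carriers. If you need to chunk or grow it in bulk, integrate the array or rebuild it with hygromycin selection. Recheck any recent experiments in which you didn't score the marker, since those worms were probably mostly non-carriers.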